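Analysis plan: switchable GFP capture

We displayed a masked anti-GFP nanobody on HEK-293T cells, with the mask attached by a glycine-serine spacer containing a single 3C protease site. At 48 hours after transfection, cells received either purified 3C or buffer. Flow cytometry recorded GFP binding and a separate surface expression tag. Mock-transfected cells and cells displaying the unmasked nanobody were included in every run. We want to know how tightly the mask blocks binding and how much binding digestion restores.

The buffer sample is a valid masked baseline provided that the cells leave the linker intact. That assumption can fail with linkers broadly cleaved by matrix metalloproteinases (MMPs), because HEK-293T makes MMP-2, -11, -15, -16 and -17. Such constructs may be almost fully activated during culture, and complete masking can require deleting those genes, since marimastat gives only partial protection. Laboratories differ on this effect, so it needs checking for any MMP construct.

Our linker is cut by 3C, which these cells lack. We will therefore analyze the existing data as usual, with no inhibitor or knockout arm.

1. Gate on live single cells and normalize GFP binding to surface expression.
2. Calculate leak as (buffer − mock)/(unmasked − mock).
3. Calculate recovery as (digested − mock)/(unmasked − mock).
4. Report both values for each independent transfection, with their means and spread.

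Leak near zero and recovery near one will indicate a working switch. Substantial leak will be read as weak masking and will prompt a redesign of the mask.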